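Anyone training honeybees might assume that odours drawing equal responses have been learnt equally well. But bees taught a blend can extend their tongues just as often to every ingredient, with differences appearing only on dilution. A strong scent probably triggers the reflex even from a faint memory. Once a response is as large as it can get, it stops reporting the strength of its cause.

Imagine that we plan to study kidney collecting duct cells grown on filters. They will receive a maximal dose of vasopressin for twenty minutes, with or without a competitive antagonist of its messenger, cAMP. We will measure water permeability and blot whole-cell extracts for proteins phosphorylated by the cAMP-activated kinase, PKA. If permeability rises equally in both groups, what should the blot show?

Again a strongly driven response is being asked to reveal what lies beneath it. Vasopressin is the concentrated scent, permeability the reflex, and kinase activity the memory. If modest activity makes the cells fully permeable, predicting an unchanged blot would understate the drug's effect.

Each measurement has its own safety margin. In vascular muscle cells, an antagonist that eliminates phosphorylation caused by a synthetic cAMP analog partly lowers that caused by receptor stimulation, while the maximal functional response stands. Fainter bands are therefore a sensible expectation in kidney cells, though one that needs testing.

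Include the analog 8-Br-cAMP at a dose matching vasopressin's phosphorylation, and compare each rise above baseline with and without antagonist. Then dilute the hormone through a full series. Hidden inhibition should appear as a need for more vasopressin to reach half-maximal permeability.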